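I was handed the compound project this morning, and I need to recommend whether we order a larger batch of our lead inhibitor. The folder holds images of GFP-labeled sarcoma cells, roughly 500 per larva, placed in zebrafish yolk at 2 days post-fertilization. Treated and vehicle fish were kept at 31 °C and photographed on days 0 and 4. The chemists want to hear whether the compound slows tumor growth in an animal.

Before I can say growth was slowed, I need to know that the controls grew. Yolk burden can climb, hold level, or fade, and a sarcoma can almost disappear there while growing in the perivitelline space.

The timing bothers me too. Day 4 means six-day-old larvae. By that age, B16 melanoma can have roughly doubled and then crashed, and my two pictures would conceal such a history. That is only one model, and findings vary among labs, so I have to see what our cells do.

First, I'll validate the readout. Burden B is projected area times mean fluorescence intensity, added across the main graft and secondary deposits. It must be proportional to known injected cell numbers.

Next, I'll put the same untreated preparation into yolk in some larvae and the perivitelline space in others, all at 31 °C. I'll image daily and graph 100 × B(t)/B(0), marking both fish age and time since injection. This matters most, because the inhibitor should be tested where controls expand.

If there is a peak, I'll commit to that day before repeating the treatment. I'll compare B(peak)/B(0) for net growth and B(final)/B(peak) for persistence, since one fitted rate would blend division with loss. If there isn't, B(final)/B(0) will do.

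Any drop calls for dexamethasone against vehicle, at a dose the pilot shows is tolerated. Preventing the drop would point toward host rejection, as it does for B16. I couldn't blame T cells, because the steroid acts broadly and adaptive immunity takes weeks to mature. If the drop remains, I'll check that the steroid is active, the fish are healthy, and the cells still express GFP.

I'll count distant foci separately, as a shrinking graft can keep spreading. Should the chemists ask about vessel exit, I'll inject pericardially and measure extravasated over total tail tumor area at 12 hours.

The order waits for the repeat.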